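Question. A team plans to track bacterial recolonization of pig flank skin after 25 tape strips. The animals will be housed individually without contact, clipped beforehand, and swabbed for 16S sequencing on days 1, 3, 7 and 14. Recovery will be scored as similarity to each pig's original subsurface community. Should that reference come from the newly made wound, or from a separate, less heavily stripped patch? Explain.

Model answer. Transfer of bacteria between pen mates is an obvious concern, but individual housing removes it. The subtler issue is letting one procedure both inflict the damage and define the starting state. A disturbance strong enough to clear a habitat leaves little record of its inhabitants, so stray material dominates the measurement.

The wound offers an exact match of location, but 25 strips may remove the colonized layers. Its swab would then probably fail or mostly show contaminants, and recovery would be underestimated. On human upper buttock, bacterial DNA can fall below detection at about 15 strips, which is why the wound is made with 15 and the deep baseline with about 10. Not every laboratory finds the same, and pig skin needs its own calibration.

The team should choose the separate patch and set its depth by measurement. They should run 16S qPCR at five-strip intervals from 0 to 25, then take the deepest level that consistently exceeds air-exposed swabs. Each baseline depth, including the intact surface, gets its own patch on one flank. The opposite flank carries four wounds, each left unswabbed until its assigned day.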